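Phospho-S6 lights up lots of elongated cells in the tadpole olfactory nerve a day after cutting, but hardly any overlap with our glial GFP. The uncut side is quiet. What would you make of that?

My best bet is injury-induced mTOR signaling in ensheathing glia that your reporter misses. I'd weigh three possibilities, likeliest first:

1. Ensheathing glia are elongated and wrap axon bundles throughout the nerve. In Xenopus tadpoles, sox10-GFP can miss them even with anti-GFP, labeling only a few round, mostly superficial cells. This may not hold in every lab, so check your line and co-stain for vimentin, GFP and phospho-S6, including the uncut side.
2. Fibroblasts would form a sleeve around the whole nerve. Try fibronectin and go by position too, since they can share markers with glia.
3. Macrophages also respond, but are usually few, rounded and superficial. Check with isolectin B4 or an mpeg1 reporter.

Start with your existing stacks, checking position and whether each profile contains a nucleus. Deep, bipolar cells favor glia. Profiles without nuclei could be injured axons, and thin GFP rims can hide real overlap.

Next time, include a cut nerve without primary antibody, and add EdU at two to three days to test proliferation. If markers fail, electron microscopy can identify the cell types present.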